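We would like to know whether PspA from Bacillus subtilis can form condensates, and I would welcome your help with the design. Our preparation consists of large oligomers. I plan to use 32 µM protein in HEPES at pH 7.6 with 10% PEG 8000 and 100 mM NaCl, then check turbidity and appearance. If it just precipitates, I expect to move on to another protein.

If it precipitates, take the oligomers apart and repeat before moving on. Its Synechocystis relative IM30 aggregates in your mixture but forms droplets once disassembled. Whether PspA does so is unsettled. Start at 3 M urea, confirming dissociation by light scattering and a folded core by circular dichroism, without PEG or salt. If needed, titrate to the lowest concentration achieving both. Maintain that concentration in the crowded sample, and look for droplets by differential interference contrast after fifteen minutes. Cross-check an assembly-defective mutant without urea, then decide from the micrographs.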